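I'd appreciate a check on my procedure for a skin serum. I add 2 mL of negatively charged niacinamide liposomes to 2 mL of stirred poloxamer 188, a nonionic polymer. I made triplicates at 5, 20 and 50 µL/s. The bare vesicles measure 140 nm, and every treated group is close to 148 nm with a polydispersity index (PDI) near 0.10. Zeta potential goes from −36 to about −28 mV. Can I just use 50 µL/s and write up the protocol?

Yes, 50 µL/s is a reasonable choice. Matching results at slow rates can mislead when the polymer and vesicles carry opposite charges. In that case, the first vesicles reverse sign and probably bind those added later, so every slow rate may aggregate alike and a rapid injection needs testing. Your poloxamer is uncharged, and your vesicles are negative both before and after treatment. The beaker never holds two oppositely charged populations, so you can take the agreement at face value over the range you tested.

I would finish the work as follows.

1. Plot the individual batch values for size and PDI at each rate. Confirm that the differences among rates are no larger than the ordinary scatter among replicates.

2. Adopt 50 µL/s for convenience. Addition time is volume divided by rate, so your 2 mL takes 40 seconds, compared with nearly seven minutes at the slowest setting.

3. Write down the lipid and polymer concentrations, buffer, temperature, vessel, stirring speed and incubation time that you actually used. Those are the conditions under which your result holds.

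4. Set acceptance limits for size and PDI from your replicate variation and the needs of the serum. Keep measuring each bare stock as a reference. Growth of a few nanometers with a narrow distribution is consistent with a thin polymer layer and gives no reason to troubleshoot.

5. Record zeta potential as supporting information. A neutral layer can reduce its magnitude, and you should not expect the sign to flip.

6. Make a batch from a fresh liposome stock using the written procedure, and run your normal release checks, including niacinamide retention.

In the write-up, state that addition rate had no detectable effect between 5 and 50 µL/s at this scale. You can then move on to testing stability in the serum base.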